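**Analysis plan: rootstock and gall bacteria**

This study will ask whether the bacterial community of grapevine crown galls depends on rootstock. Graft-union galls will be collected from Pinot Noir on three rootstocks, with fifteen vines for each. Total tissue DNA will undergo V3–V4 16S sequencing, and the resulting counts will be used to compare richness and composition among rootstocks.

Because standard primers yield almost exclusively host reads from these galls, we will use a reverse primer with one 3′-terminal chloroplast mismatch. One phosphorothioate bond between its last two bases will guard against removal by proofreading. Mitochondrial reads will remain and be filtered out.

As suppression differs among laboratories, we will first check SILVA coverage and pilot both primer pairs on three extracts and a blank under identical conditions. If chloroplast is nearly eliminated, all 45 galls will be sequenced with the modified primer, at a depth set by the lowest pilot bacterial fraction.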